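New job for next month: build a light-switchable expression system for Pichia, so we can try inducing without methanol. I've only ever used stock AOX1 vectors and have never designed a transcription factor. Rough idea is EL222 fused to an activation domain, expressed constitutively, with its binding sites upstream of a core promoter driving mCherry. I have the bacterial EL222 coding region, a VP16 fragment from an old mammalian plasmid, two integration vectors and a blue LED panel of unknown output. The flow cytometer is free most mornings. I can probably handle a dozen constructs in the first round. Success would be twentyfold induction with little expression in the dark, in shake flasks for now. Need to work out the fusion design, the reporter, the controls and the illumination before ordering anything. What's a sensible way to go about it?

I'd build an SV40 nuclear localization signal, VP16 and EL222 in that order, with a short flexible linker before EL222. This arrangement works in baker's yeast, and EL222 has been used in Pichia, so read those papers before ordering. Check that your VP16 covers roughly residues 413 to 490. Codon optimization is worthwhile if you're buying DNA anyway, and the cells supply the flavin cofactor.

For the reporter, put five C120 binding sites just upstream of the AOX1 core promoter, keeping roughly 180 to 200 bp before the start codon, including the TATA box. Remove the vectors' full AOX1 promoters and any secretion signal, and put a terminator upstream of the sites to block readthrough.

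I'd make two activators, driven by GAP and the weaker YPT1 promoter, and four reporters, combining five or ten sites with the AOX1 core or a second core such as DAS1. Add a reporter without sites and a constitutive mCherry, making eight constructs. Integrate the reporters first, confirm single copies, then add the activators at another locus with a different marker. Test three or four clones each.

Run everything in light and dark, including the parent for autofluorescence and reporter-only strains for core leakage. Constitutive mCherry will reveal bleaching or light stress.

Borrow a power meter and check that the panel emits near 450 to 470 nm. Start around 1 to 2 mW/cm² at the flask, comparing continuous light with 20 seconds on and 60 off. Use 25 mL of buffered minimal glucose medium in 250 mL flasks at 28 to 30°C, starting near OD 0.2, and watch for heating. Measure at 0, 6 and 24 hours, ideally with 561 nm excitation. Wrap precultures and dark controls in foil and sample under red light, since room lighting can activate EL222.

If dark expression exceeds the reporter-only level, lower the activator. If both leak, change the core. If induction is weak, increase light before trying VP64.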